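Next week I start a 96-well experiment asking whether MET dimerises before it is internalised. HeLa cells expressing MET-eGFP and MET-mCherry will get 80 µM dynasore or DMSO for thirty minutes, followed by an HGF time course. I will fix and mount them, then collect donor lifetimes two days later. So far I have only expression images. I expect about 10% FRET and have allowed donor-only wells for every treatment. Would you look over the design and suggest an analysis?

Run a small pilot before committing the plate. Dynasore gives off green and red fluorescence, and it can remain after fixation, permeabilisation, borohydride and rinsing, dispersing into the mountant. Apparent eGFP lifetime can then sink from about 2.0 to 0.7 ns. Your matched wells would expose this but could not reliably repair it, because the drug contributes a different share of the light in each cell.

1. **Prepare blanks.** Take cell-free wells, untransfected cells and donor-only cells through the whole protocol with dynasore or DMSO. Wait your two days, then image both channels at the planned settings.
2. **Look before masking.** Haze between cells or a shortened donor-only lifetime is a warning. Background subtraction can hide the haze.
3. **Predict the bias.** Divide drug-dependent counts in untransfected cells by total counts in expressing cells to get f. Expect a mean lifetime near (1 − f)τcell + fτdrug. Just 15% of photons at 0.7 ns would counterfeit your entire expected effect, so you need far less.
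4. **Replace the drug if it fails.** Consider dominant-negative dynamin, knockdown or another inhibitor that passes these blanks. Trust extra washes or a fitted background decay only if they restore the DMSO donor-only lifetime. Where drug light dominates, FRET is unmeasurable.
5. **Reference each row.** Baselines can vary across a plate, so use E = 1 − τDA/τD with that row's donor-plus-acceptor and donor-only lifetimes.
6. **Cross-check with polarised donor excitation.** From parallel and perpendicular acceptor intensities, calculate r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G corrects unequal detection. FRET lowers both r and lifetime. Rising r with falling lifetime is probably an artefact. Use only the direction.
7. **Verify the block.** Check whether HGF still produces MET vesicles.

The evidence for this interference is narrow and the remedies are unproven, so your pilot is the real test. Clean blanks mean no correction is needed.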